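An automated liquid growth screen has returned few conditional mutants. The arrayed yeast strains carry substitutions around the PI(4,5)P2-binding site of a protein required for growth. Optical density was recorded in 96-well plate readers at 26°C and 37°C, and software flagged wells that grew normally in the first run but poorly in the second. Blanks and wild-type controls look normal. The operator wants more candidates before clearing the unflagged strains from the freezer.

One possible cause is that some strains fail between the two settings. Lipid-pocket mutants can stall at 35°C while growing at 37°C, perhaps helped by a heat-driven increase in PI(4,5)P2. Even precise growth curves cannot expose a defect at a temperature that was never run.

Keep the stocks and rerun the entire array at 26, 35, and 37°C. Repeating only the flagged wells would miss the same strains again. Measure the liquid temperature in central and edge wells, because a two-degree error could reverse a call.

Divide each strain's growth rate by the wild-type rate at the same temperature. Change the software rule to flag strains that are healthy at 26°C and impaired in either warm run, and disable any filter that rejects recovery at 37°C. Confirm hits from fresh cultures at 26, 30, 35, and 37°C, report all four values, and use the worst temperature as restrictive.

Such reversals are documented for very few alleles, so the rerun may add nothing. Until it is done, leave unflagged strains classified as unresolved.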